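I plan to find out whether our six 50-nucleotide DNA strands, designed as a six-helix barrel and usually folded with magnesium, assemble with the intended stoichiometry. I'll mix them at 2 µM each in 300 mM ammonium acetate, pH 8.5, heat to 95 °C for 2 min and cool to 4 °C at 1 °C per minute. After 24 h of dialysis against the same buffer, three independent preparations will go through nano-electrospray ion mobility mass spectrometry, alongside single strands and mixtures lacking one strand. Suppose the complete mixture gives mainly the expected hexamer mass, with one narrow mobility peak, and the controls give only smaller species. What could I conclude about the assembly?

The first consideration is the replacement of magnesium. Monovalent ammonium screens phosphate repulsion less efficiently, which matters when six helices must pack closely. However, 300 mM is a substantial concentration, ammonium stabilises duplex DNA much as sodium does, and a small barrel is less demanding than a densely packed origami. To spoil the stoichiometry test, weak screening would have to prevent assembly or favour other oligomers. That would appear as abundant partial assemblies or unexpected masses, whereas the supposed spectrum shows mainly hexamer. The barrel could still be somewhat looser or less stable than in magnesium, but that would not change its strand count.

A second possibility is that strands cluster nonspecifically as the droplets shrink, or that the hexamer contains the wrong combination of strands with similar masses. At 2 µM per strand in nano-electrospray, clustering should be minor and should give a declining ladder of oligomers. It would have to favour exactly six strands to explain this result. The omission mixtures contain nearly as much DNA and still give no hexamer, which argues strongly against both clustering and the substitution of one strand for another. If each of the six omissions abolishes the hexamer, every strand is required, and a six-strand complex then has room for only one of each.

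The supported conclusion is that the strands assemble specifically and reproducibly into the intended 1:1:1:1:1:1 complex, roughly 90 kDa, in 300 mM ammonium acetate. The narrow mobility peak is consistent with one main conformational family in the gas phase. It does not by itself establish an open barrel or the same geometry as in magnesium, and peak intensities give only an approximate solution yield. Those limits leave the stoichiometry conclusion intact.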